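A broth screen is meant to pick out compounds that stop bacteria growing. To save plates, it often uses a single strong dose. Flavonols, a group of plant pigments, can slip through, because they inhibit Staphylococcus aureus over a narrow band of concentrations and allow growth above it, possibly through aggregation.

Drug formulators meet a similar reversal. A slowly disintegrating gel film, loaded with nanoparticles of a poorly soluble drug, can deliver fewer milligrams when it contains more. The drug probably precipitates inside the gel. In neither field can performance with a little material be scaled up to predict performance with a lot.

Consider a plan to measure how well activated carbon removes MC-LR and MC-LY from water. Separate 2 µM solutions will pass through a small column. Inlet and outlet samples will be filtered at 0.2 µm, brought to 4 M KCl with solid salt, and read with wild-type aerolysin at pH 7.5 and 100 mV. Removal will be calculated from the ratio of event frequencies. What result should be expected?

The ratio assumes that signal stays proportional to amount right up to the strongest sample. With sticky or sparingly soluble substances, that sample may be the one that responds worst. The inlet is the counterpart of the strong flavonol dose or the overfilled film. It will yield too few countable events, so removal will be understated. A much cleaner outlet could even give more events, making good carbon look useless.

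No precipitate need form. Aerolysin traps microcystins efficiently and for long periods, and an excess creates two-level blockades that often leave the pore obstructed. Aromatic sticking and the entry of a second molecule are possible explanations.

Dilute the MC-LR inlet fortyfold, to 50 nM, and the MC-LY inlet at least eightyfold, to 25 nM or less, in buffered 4 M KCl. Record at 160 mV, because MC-LY lingers too long at 100 mV. Try outlets at the same dilutions first, using less dilute samples only while events stay single-level and clear. Convert frequencies with a matching calibration for each congener, and multiply by the dilution factors before calculating removal.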